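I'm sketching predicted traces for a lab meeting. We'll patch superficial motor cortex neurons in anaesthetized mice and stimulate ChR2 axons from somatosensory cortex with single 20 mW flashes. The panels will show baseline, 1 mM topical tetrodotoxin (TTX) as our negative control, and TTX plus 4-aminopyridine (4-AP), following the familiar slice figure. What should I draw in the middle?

That panel takes its status as a negative control from another preparation. A treatment that removes a whole signal in one setting may remove only part in another, and the genuine remainder then looks like a technical failure. If you expect a flat line, you could blame bad TTX and discard precisely the connected cells you want.

Draw two traces. A cell with only indirect input goes flat, but a directly contacted cell keeps an early synaptic potential. That is what happens in vivo with strong illumination, although why it differs from slices remains unknown. To show that the drug has arrived, use the loss of spikes during current injection.

Your middle panel is thus the connectivity test itself, and 4-AP isn't required. Give the third panel to topical glutamate antagonists, 20 mM NBQX with 30 mM AP5, and draw your flat line there.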